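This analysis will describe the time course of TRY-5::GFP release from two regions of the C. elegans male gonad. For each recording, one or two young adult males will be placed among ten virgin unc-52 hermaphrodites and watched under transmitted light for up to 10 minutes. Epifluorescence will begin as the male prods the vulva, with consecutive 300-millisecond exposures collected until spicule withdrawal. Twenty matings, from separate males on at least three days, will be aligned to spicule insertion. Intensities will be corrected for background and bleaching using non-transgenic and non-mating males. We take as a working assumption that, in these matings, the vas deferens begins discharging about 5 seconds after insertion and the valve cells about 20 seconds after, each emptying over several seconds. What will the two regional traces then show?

Each trace reports the GFP present within a region, so discharge appears as a loss of signal once the protein leaves that region. With 300-millisecond exposures, a 15-second separation spans about 50 frames, and each emptying spans roughly ten or more. Both events are therefore well resolved.

The unc-52 partners could alter mating, since paralysed hermaphrodites are easier to hold and penetrate. That should chiefly affect the time before insertion, which alignment removes. The assumed timings also apply to these very matings, so partner genotype could limit generalisation but cannot change the predicted traces.

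The excitation light both bleaches GFP and can provoke avoidance in worms. Avoidance may cost some recordings, but it does not alter the stipulated timing in successful ones. Bleaching would have to remove much of the signal within a few seconds, at a different time in each region, to imitate discharge. It should instead produce a gradual decline that the non-mating males largely correct.

The label also remains fluorescent after release and may brighten on leaving acidic granules. Because the valve lies upstream, its contents must pass through the vas deferens, where they can add to the measured signal. This could give a visible transient if the region includes the lumen, but it comes well after the first discharge and cannot reverse the order of the two onsets.

The traces should thus show two staggered falls. Vas deferens fluorescence will begin to drop about 5 seconds after insertion and decline over several seconds, while the valve signal stays near its starting level until about 20 seconds and then drops in turn. A brief rebound in the vas deferens at that point would represent valve material in transit. Averaging twenty matings will soften both steps, so onset times are best read from individual recordings.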